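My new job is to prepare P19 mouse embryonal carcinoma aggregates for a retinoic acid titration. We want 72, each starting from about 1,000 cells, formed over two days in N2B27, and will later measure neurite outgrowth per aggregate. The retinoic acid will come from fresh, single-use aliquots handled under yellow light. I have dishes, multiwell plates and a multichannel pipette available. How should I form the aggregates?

Anyone would first think of retinoic acid degrading, but fresh aliquots and yellow light take care of that.

What I haven't secured is the unit I'm dividing by. It builds itself, and rules about what cells build are tied to the medium and vessel in which they were worked out. Carry a rule elsewhere, and one portion of cells may no longer mean one object.

If I chose hanging drops and each produced a handful of aggregates, outgrowth per aggregate would come from fewer cells than I thought, and from varying numbers. I could blame a weak, noisy response on the treatment.

Mouse ES cells give me grounds to suspect this. At 800–1,000 per drop in N2B27 they typically form multiple unequal aggregates, although they form one in drops with serum and LIF, or in round-bottomed wells with N2B27. That is thinly documented and unexplained, so P19 needs its own pilot.

I'll seed about ten non-adherent, round-bottomed wells and ten drops with 1,000 cells each, then photograph them undisturbed at 48 hours, counting even the smallest aggregates. If the wells give one apiece, I'll use a full plate and keep each aggregate separate.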